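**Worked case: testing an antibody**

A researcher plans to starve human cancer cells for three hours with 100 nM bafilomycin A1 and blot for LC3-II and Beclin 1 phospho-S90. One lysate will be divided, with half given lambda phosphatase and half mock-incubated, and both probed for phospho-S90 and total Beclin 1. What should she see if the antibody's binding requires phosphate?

A reagent applied to live cells can create part of the state under study. Probes for the lipid PI3P, for instance, sequester it and disperse the recycling compartment of the cells being imaged. Here, bafilomycin can itself induce S90 phosphorylation, probably through reactive oxygen species.

That misleads only when the band is credited to starvation or taken as a resting level. This question concerns antibody binding, and both halves begin with identical protein. Phosphatase removes the phosphate whichever stimulus put it there.

She should proceed with the planned lysate and run equal amounts side by side. A phosphate-dependent antibody will give a band in the mock half and little or none after complete digestion, while total Beclin 1 stays the same.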